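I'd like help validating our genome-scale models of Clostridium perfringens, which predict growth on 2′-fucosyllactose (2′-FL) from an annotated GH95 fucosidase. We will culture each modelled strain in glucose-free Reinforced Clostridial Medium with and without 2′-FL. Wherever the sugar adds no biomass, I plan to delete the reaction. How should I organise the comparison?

That rule could delete correct reactions. In your chosen broth, C. perfringens stops growing early and barely touches 2′-FL, although the same strains consume it in yeast-Casitone (YC).

Build the validation set in YC, made by omitting the fatty acids and usual sugars from YCFA. Give each strain 48 h with about 20 mM 2′-FL and without it, and carry along an established consumer and cell-free medium. Then separate the supernatants by thin-layer chromatography against 2′-FL, lactose and fucose.

Depletion with increased biomass or organic acids confirms use. Failing that, and provided your consumer depleted the sugar, log "use not detected" under those conditions. If lactose and fucose both remain, you have evidence for hydrolysis alone.

For unresolved strains, inspect the GH95 for a signal peptide and the genome for a fucosyllactose transporter, binding protein included. An intact gene with either makes another medium worth trying, though some strains with a secreted-fucosidase gene remain poor users. An intracellular enzyme without the transporter supports a pure-culture negative.

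Keep the reactions for now, and judge the models against YC data.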